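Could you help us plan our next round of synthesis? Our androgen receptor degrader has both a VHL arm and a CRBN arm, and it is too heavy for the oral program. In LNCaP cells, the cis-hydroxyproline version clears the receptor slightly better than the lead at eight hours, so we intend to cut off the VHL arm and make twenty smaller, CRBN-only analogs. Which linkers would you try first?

Hold the linker choices until you know that arm is expendable. Your epimer may reach higher intracellular levels and win through CRBN alone, even if the lead relies heavily on VHL.

First, run dose and time courses of the lead itself in matched wild-type and VHL-knockout LNCaP cells. Second, measure both compounds' CRBN engagement in intact and lysed cells, either side of eight hours. Matching lysate IC50s with a lower intact/lysed IC50 ratio for the epimer point to an exposure advantage.

Start trimming if knockout spares both rate and potency. Otherwise, plan for activity you will need to recover.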